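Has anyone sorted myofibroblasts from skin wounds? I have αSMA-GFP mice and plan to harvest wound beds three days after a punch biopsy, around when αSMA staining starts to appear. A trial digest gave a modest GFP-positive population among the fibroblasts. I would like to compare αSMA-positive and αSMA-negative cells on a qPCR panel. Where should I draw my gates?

Most people would set the cutoff with a wounded nontransgenic mouse and call everything below it negative. That defines background, but it cannot reveal cells that contain αSMA and have yet to turn green.

In infarcted heart, expect this kind of reporter to overlook around four fifths of αSMA-positive cells at day 4, despite a mostly correct positive gate, and to agree well by day 10. The evidence is narrow, and skin may show no lag, so test your own day 3 wounds.

Co-stain GFP and intracellular αSMA, excluding immune, endothelial, epithelial and mural cells. Add fluorescence-minus-one and unwounded controls. As working targets, over 90% of αSMA-positive fibroblasts should be green, over 90% of green ones should contain αSMA, and under 10% of dark ones should contain it.

If you pass, sort live. If you fail, validate a later day or sort fixed cells on αSMA antibody, taking double-negative cells as your comparator. Use RNase inhibitors and confirm that the fixed RNA amplifies. Either way, check the negative tube for αSMA and Acta2.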